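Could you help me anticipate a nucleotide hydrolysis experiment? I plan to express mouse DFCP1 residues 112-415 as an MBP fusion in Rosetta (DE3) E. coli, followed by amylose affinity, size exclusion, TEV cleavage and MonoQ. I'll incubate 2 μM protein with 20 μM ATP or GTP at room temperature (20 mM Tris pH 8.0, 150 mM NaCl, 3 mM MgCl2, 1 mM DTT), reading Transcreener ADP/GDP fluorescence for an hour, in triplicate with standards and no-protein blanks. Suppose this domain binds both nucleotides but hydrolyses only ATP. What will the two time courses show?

Transcreener detects ADP or GDP as it displaces a fluorescent tracer from an antibody, so nucleotide binding without hydrolysis gives essentially no signal. Could a co-purifying bacterial enzyme generate GDP anyway? A phosphatase would have to follow your protein through affinity, size and charge separations, and common bacterial GTPases turn over slowly without their partners, so an appreciable signal is unlikely.

After conversion with your standards, ADP should therefore rise steadily above the blank, roughly linearly at first, and bend if ATP becomes depleted or ADP competes for the site. Each turnover per protein yields 2 μM ADP, a tenth of your substrate. GDP should stay near its no-protein blank throughout the hour.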